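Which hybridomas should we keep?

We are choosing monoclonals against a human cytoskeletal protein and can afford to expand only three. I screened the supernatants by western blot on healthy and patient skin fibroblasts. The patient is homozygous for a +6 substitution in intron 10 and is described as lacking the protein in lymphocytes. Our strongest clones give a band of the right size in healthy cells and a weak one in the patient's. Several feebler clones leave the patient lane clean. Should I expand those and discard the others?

Freeze them all for now, because this screen could be rejecting your most sensitive antibodies. A +6 change can weaken a splice donor without abolishing it, and it leaves the coding exons intact. An allele that yields nothing detectable in lymphocytes may still yield protein in fibroblasts. Your feeble clones might simply miss that small amount.

Obtain fibroblasts with a validated deletion of the gene. For each candidate, run healthy, patient and deletion lysates together at equal loading, and choose exposures that give comparable healthy bands across clones.

Keep clones that give a strong healthy band and nothing in the deletion. If they also stain the patient lane, they are detecting residual protein. Set aside clones whose band appears in all three lanes, since that suggests cross-reactivity.

Do not expect band size to settle it. Correctly spliced message makes normal protein, and an in-frame skip removes only about 0.11 kDa per codon. The patient's fibroblasts could still prove null, but let the deletion lane decide which three you expand.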